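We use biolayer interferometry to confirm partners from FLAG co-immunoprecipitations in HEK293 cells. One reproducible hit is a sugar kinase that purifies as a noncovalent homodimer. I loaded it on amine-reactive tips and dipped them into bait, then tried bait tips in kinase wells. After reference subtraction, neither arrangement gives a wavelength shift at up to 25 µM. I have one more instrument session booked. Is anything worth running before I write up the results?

Use the session to present single kinase subunits to the bait. Cell extract may have supplied free monomers, whereas your purified stock is assembled. A site between the subunits stays covered whether the dimer sits on the tip or in the well.

1. Beforehand, if you can, size-fractionate untreated extract and look for kinase in the monomer fractions by mass spectrometry.
2. Activate fresh tips gently and load little kinase, aiming for one tethered subunit per dimer. Quench, equilibrate, and record the shift due to immobilized protein.
3. Run bait at roughly 0.05–25 µM with no acid regeneration, to provide the intact comparison.
4. Dip into 10 mM glycine for 30–60 seconds and return to assay buffer. Try separate tips from pH 3 down toward pH 2, and choose the gentlest effective condition.
5. Look for the kinase signal to level off at about half, reading it in assay buffer against an identically treated blank tip. Everything depends on this check. Losing less may mean that dimers persist, are attached through both subunits, or came apart during loading.
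6. Repeat the bait dips. Estimate the one-site maximum as remaining kinase signal × bait mass / subunit mass, treating it as a rough guide because this instrument measures optical thickness.
7. Dip treated kinase tips into unrelated proteins, and dip acid-treated tips bearing an unrelated protein into bait. Both should stay flat.
8. Test 15–20-residue kinase peptides from the interface and elsewhere against immobilized bait, first at 20 µM and then by titration. Their small signals may require SPR.

Report specific, concentration-dependent binding as binding to the dissociated subunit, without claiming native folding or a cellular role. Reject the hit only if tips with verified dissociation are negative too. Unverified dissociation or irreversible unfolding leaves it undecided. This approach rests on very limited evidence, so your own controls must carry the conclusion.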